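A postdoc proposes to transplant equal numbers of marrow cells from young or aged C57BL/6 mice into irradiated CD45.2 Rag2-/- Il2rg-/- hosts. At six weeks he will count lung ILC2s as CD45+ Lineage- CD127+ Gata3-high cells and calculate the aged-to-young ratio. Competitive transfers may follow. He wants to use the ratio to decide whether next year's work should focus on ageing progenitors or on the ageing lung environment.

The ratio assumes that every counted cell comes from a graft. Yet certain Rag2-/- Il2rg-/- mice have a few lung cells of their own in this gate, and his CD45.2 donors offer no allele to separate them. Adding the same background to both groups pulls a ratio towards one, which could steer him away from a real progenitor defect. The population turns up in some labs and not others, so the first two changes matter most.

1. Add hosts that are irradiated with the recipients but left untransplanted.
2. Stain lungs from about three, plus a wild-type lung, for viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25. Run fluorescence-minus-one controls and acquire as deeply as for recipients. If Gata3-high cells appear only in wild type, his gate can stand, with the control retained. Otherwise, count the host cells and inspect their markers.
3. If they are negative for ST2 and CD25, as the described host cells are, calculate the ratio from Lineage- CD127+ Gata3-high RORγt- cells positive for both. Set the cutoffs on untransplanted lungs. This gate is usable for mature ILC2s at his time point, though not validated for accuracy.
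4. Tabulate cells missing either marker separately, with origin undecided, because the stricter gate could discard donor cells too.
5. Confirm origin by donor label or by genotyping sorted cells if aged output sits near background, host cells express the markers, or the age effect depends on the undecided cells.
6. In competitive transfers, include age-matched wild-type CD45.1 plus wild-type CD45.2 marrow. Either allele can have an engraftment advantage, depending on conditioning and timing.
7. Recheck background whenever the colony, tissue or treatment changes.

He should go ahead with the untransplanted arm added, and choose next year's project once both age groups have been read against it.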